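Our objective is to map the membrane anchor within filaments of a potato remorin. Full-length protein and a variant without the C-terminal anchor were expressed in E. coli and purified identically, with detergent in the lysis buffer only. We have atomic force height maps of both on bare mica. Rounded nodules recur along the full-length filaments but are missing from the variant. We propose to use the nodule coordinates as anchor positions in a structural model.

Anything bound to a repeating site takes on that site's periodicity and is lost when the site is removed. The nodules could therefore be anchors or bacterial lipid held by anchors, since hydrophobic cargo can outlast lysis and chromatography. Whether this happens with our remorin is unknown, so modeling will depend on the following checks.

1. The deciding measurement is the lipid content of each construct. We will prepare chloroform–methanol extracts, including a buffer control, and screen them for E. coli phospholipids and detergent by mass spectrometry.

2. We will assay phosphorus in the washed organic layer, using standards and correcting for spike recovery, and report moles of phospholipid per mole of protein.

3. Positive batches will be immobilized, washed with CHAPS, freed of detergent and retested for lipid and filament assembly. We will image them before and after adding lipid back. Loss and recovery of nodules would strongly support lipid.

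Nodules will enter the model as protein only if sensitive assays find no lipid and their tip-corrected volumes consistently match the anchors, at roughly 1.2 nm³ per kDa.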